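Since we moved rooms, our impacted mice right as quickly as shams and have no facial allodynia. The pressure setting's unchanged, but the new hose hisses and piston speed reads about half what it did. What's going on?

The new hose or one of its fittings is almost certainly leaking, so the mice are getting a much weaker hit. Half the piston speed means about a quarter of the kinetic energy, which would explain both the sham-like righting and the missing allodynia. The regulator can still show the usual pressure while much less reaches the piston.

Pause the impacts, pressurize the line, and brush soapy water along the hose and joints to find the bubbles. Shut off and vent the air before repairing anything. For push-fit connections, cut the tube end square and seat it fully, checking that you haven't mixed metric and imperial sizes, which can look identical. Reseal tapered threads with PTFE tape, and replace any damaged tubing or O-rings. The gauge should then hold steady for a few minutes with the supply closed. Don't turn up the pressure to compensate, because a changing leak will give you unpredictable hits.

If the hiss stops but the piston is still slow, compare the hose with the old one, since a narrower bore, extra length, kink or restrictive coupler can limit flow. Next, watch the gauge during firing and see how quickly it recovers, particularly if the new room has a different air supply. Trying the old hose or a known good compressor will separate those possibilities. Failing that, check whether the move left the piston binding or the barrel misaligned.

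Before using more animals, fire about ten test shots at your usual setting and look for speeds within roughly 5% of your old values. Then confirm in a small injured and sham group that the righting delay and allodynia return, allowing a week or two of acclimation if their housing also moved.

Use the velocity logs to identify the affected mice and analyze them separately, as they are neither fully injured animals nor true shams. A few test shots at the start of each session will catch the next leak early.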